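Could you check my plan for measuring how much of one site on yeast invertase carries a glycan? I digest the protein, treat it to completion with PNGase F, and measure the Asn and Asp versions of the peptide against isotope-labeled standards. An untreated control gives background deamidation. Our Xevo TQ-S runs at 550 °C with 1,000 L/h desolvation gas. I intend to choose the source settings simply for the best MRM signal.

Your PNGase F step removes the glycans before injection. Heat and gas distort glycoform ratios when attached sugars break off during spraying, which can happen regardless of cone voltage. Your target peptides have no sugars left to lose, and their labeled standards experience the same source conditions.

Go ahead as planned. Match temperature and gas to the LC flow, then tune the voltages for strong, stable signal. Resolve the two peptides chromatographically, since they differ by only about 1 Da. Calculate occupancy from calibrated amounts as Asp/(Asp + Asn), correcting for background deamidation.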